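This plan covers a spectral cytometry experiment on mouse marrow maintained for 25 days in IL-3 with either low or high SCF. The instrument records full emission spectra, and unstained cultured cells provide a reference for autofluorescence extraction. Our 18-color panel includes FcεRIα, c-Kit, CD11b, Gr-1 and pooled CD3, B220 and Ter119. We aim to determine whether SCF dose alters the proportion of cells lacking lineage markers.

Antibody stuck nonspecifically to a mast cell emits the same spectrum as antibody bound to its target. Unmixing cannot remove it, and a fluorescence-minus-one (FMO) control cannot display it. Because mast cells will probably dominate by day 25, FMO gates would undercount lineage-negative cells.

For each SCF dose, we will therefore run the complete stain, the FMO, and the complete panel with lineage antibodies swapped for isotype controls of matching fluorochrome and concentration. All will be pretreated with Fc block and heparin, titrated to the minimum that brings isotype signal near the FMO without weakening fresh marrow positives. A duplicate isotype sample will lack heparin.

After identical unmixing, the cutoff will sit at the treated isotype sample's 99.5th percentile, provided fresh marrow positives exceed it. Isotype events in excess of the FMO should be largely FcεRIα-positive and heparin-sensitive. Failing that, we will review viability, antibody amounts and unmixing. Other faint markers will get their own isotypes, and lineage-negative counts will be split by FcεRIα. These settings are provisional because the evidence comes from qualitative observations in one culture system.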